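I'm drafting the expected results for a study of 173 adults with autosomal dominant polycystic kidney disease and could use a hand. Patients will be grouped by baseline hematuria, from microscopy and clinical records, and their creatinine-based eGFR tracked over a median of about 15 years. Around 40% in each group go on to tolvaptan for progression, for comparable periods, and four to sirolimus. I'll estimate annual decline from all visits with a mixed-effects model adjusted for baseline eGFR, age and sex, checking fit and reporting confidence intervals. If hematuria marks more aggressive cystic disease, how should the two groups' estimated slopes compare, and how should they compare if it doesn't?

If hematuria marks more aggressive disease, that group should have the steeper, more negative eGFR slope. With no hematuria as the reference, the hematuria-by-time coefficient should be negative, with a confidence interval excluding zero if the difference is large enough to detect. If it doesn't, both groups should decline at similar rates, with a coefficient near zero and an interval spanning it.

Faster cyst expansion destroys functioning tissue sooner, and about 15 years of measurements gives a difference in rate plenty of time to emerge. Purely as an illustration, annual losses of 3.5 versus 2.5 mL/min/1.73 m² would separate the groups by about 15 mL/min/1.73 m² over that period.

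You might wonder about keeping the visits after tolvaptan starts, since it causes a small, reversible initial fall in eGFR and then slows decline by roughly 1 mL/min/1.73 m² a year. To create a difference between groups, though, it would need to act on them unequally, and yours have about the same proportion treated for comparable periods. Averaged over a group with 40% treated, the benefit is at most about 0.4 a year, and it is shared, so it largely cancels in the comparison. Four patients on sirolimus are too few to shift it appreciably.

You can therefore keep all visits and write the two predictions as above, describing the slopes as rates of decline under usual care.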